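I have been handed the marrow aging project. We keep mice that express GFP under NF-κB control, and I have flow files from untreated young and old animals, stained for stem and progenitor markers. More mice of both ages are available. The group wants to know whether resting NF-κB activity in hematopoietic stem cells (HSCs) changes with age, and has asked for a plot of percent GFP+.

What would that plot measure? When positives are rare, their fraction is roughly the detectable activation rate divided by the sum of GFP loss and excess exit rates. Weak chronic signaling might never register, and strongly activated old HSCs might differentiate out of my gate. The percentage could drop while signaling climbs.

So my answer must come from endogenous readouts in fresh cells: phospho-p65 (Ser536) in pooled lineage-negative Sca-1+ c-Kit+ (LSK) cells, plus Il6 mRNA and surface IL-6R and TLR4 in HSCs. I will report a decline only if these fall.

Then I need three checks before interpreting GFP. I will gate HSCs and multipotent progenitors separately, looking for an HSC shortfall confined to old mice. I will test inducibility by culturing LSK cells for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Finally, I will serially replate GFP+ and GFP− HSCs from each age.

Rising endogenous readouts, intact induction and a greater replating disadvantage in old positives would suggest loss of activated HSCs. That mechanism is unproven, and I would need fate tracing to claim it.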